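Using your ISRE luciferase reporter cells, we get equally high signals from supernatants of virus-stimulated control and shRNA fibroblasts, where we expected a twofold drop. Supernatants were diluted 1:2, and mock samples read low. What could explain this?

My best bet is that the reporter is saturated. Supernatants from infected fibroblasts can contain far more interferon than is needed for a maximal ISRE response, so at 1:2 a twofold drop could be invisible.

Rerun the supernatants you have in threefold steps from 1:3 to about 1:2,000, in triplicate, alongside recombinant IFNβ from roughly 1 to 1,000 IU/ml. Convert readings on the rising part of the curve into units, since luciferase isn't necessarily proportional to interferon. A real twofold drop will appear as a sideways shift between dilution curves with the same plateau. Also check that the counts are within your luminometer's linear range.

If the curves overlap, the next possibility is that carried-over virus is stimulating the reporter cells directly, which your mocks don't control for. Test virus incubated in medium without fibroblasts, and see whether an IFNAR-blocking antibody abolishes the sample signal. Any remaining signal suggests direct stimulation or another cytokine, such as IFNλ. Wash off the inoculum after an hour next time, and UV-inactivate the supernatants, treating an IFNβ standard alongside to check that its activity survives.

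The knockdown may also be insufficient, as a little residual signalling protein can support a full response. Check it in the same passage, ideally by blot and after infection, because interferon-inducible targets can rebound. A second shRNA or a CRISPR pool would help if depletion is poor.

Finally, the fibroblasts themselves may have reached a plateau, with a high virus dose or late harvest letting the knockdown catch up. Try a tenfold lower dose and collect at about 8 and 24 hours, with matched cell numbers. Keep the cells for IFNB1 qPCR and aliquot the supernatants to avoid repeated thawing.

If it's still unclear, an IFNβ ELISA avoids the carryover problem. Equal values there across three experiments, with good knockdown and submaximal stimulation, would suggest that the gene has little effect on IFNβ production with this virus. If that virus is wild-type Sendai, which can sometimes hide a partial RIG-I pathway defect, try a strain lacking the C or V interferon antagonist and an unrelated stimulus, and check IL-6 for an NF-κB defect, before ruling the gene out.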